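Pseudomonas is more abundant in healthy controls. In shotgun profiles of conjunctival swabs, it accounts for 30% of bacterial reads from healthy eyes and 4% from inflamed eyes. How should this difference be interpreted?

I would suspect background contamination before concluding that Pseudomonas marks a healthy eye. Healthy conjunctiva carries very few bacteria, and Pseudomonas is a common contaminant of reagents and water. A fixed amount could make up 30% of a nearly empty sample and 4% of one with more bacteria.

There are three explanations worth separating:

1. Background DNA dominates the healthy swabs. Pseudomonas should then appear in blanks, and its share should fall as bacterial load rises. Identify contaminants at species level with a tool such as decontam, and repeat the comparison without them.
2. Pseudomonas is really present but diluted by other bacteria during inflammation. A 7.5-fold rise in total load would turn 30% into 4% with no change in Pseudomonas at all. Compare absolute amounts to resolve this.
3. The groups differ in handling or exposure. Check swab and kit lots, extraction batches, anaesthetic drops, contact lens wear and antibiotics, then compare within matched groups. If cases and controls were processed separately, you will need to run some together.

The quickest test is total 16S and Pseudomonas qPCR on leftover extracts and blanks. Similar Pseudomonas copy numbers in all of them point to contamination. Similar numbers in both eye groups, well above the blanks, point to dilution. Only a higher absolute amount in healthy eyes, holding across batches, supports real enrichment, and that alone would not show protection.

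Meanwhile, look at the counts behind the percentages. These libraries are usually overwhelmingly human, so 30% may represent very few reads. After thorough host removal, map them to the best matching genome. Scattered coverage across it supports the identification, whereas a few pileups suggest misassignment. The same strain in unrelated people suggests a shared contaminant.

If you have no blanks, collect a small new set with air-exposed swabs, extraction blanks and any drops used, and culture in parallel. Until then, report a difference in relative abundance whose origin is unresolved.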